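A mouse lying still after a sedating antihistamine is easily taken to be asleep. Pressure-sensing cages, which judge sleep by stillness and steady breathing, overstate it under such a drug, probably by counting quiet wakefulness. Electrical recordings from brain and muscle are needed to tell.

Immune cells offer another trap. They may release equal amounts of an inflammatory signal when given normal or mutant bacteria, yet swallow more of the mutant. The larger load probably hides a weaker stimulus per bacterium. In both cases, something besides the property of interest tops up the reading.

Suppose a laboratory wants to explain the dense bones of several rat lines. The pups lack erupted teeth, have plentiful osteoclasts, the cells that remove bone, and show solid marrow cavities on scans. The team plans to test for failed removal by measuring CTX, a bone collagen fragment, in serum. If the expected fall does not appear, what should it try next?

Like the swallowed bacteria, osteoclasts may make up in numbers what they lack individually, leading the team to dismiss a real defect. This remains a suspicion in these rats. In mice, however, barely working osteoclasts can accompany CTX about 2.5 times normal, probably because the extra bone houses so many.

Dividing by TRAcP 5b, an enzyme used to estimate osteoclast numbers, is tempting. But unlike a bacterial count it depends on secretion, which the same defect may impair. The team should instead measure resorption directly in every line. With no marrow to harvest, it should grow osteoclasts from the spleens of about six mutants and six littermates, culture them on bone slices, and compare the area excavated per osteoclast.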